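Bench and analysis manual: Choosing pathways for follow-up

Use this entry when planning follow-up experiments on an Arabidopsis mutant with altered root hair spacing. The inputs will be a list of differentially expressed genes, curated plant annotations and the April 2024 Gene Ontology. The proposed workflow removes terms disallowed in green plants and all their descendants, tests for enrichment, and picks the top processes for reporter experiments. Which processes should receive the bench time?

Root hair spacing involves epidermal cell fate specification. In this release, that curated Arabidopsis term lies beneath epidermis development, which is barred from plants, so your filter removes it before testing.

1. Intersect the planned deletions, with and without "regulates" links, with curated plant annotations to expose such losses.
2. Read each match's source, since annotations can also be wrong. Reassign it if a plant term fits, exempt its term if sound, or drop it if unsupported.
3. Prune the rest, run the enrichment and choose reporters from that ranking, where supported root functions can now compete.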